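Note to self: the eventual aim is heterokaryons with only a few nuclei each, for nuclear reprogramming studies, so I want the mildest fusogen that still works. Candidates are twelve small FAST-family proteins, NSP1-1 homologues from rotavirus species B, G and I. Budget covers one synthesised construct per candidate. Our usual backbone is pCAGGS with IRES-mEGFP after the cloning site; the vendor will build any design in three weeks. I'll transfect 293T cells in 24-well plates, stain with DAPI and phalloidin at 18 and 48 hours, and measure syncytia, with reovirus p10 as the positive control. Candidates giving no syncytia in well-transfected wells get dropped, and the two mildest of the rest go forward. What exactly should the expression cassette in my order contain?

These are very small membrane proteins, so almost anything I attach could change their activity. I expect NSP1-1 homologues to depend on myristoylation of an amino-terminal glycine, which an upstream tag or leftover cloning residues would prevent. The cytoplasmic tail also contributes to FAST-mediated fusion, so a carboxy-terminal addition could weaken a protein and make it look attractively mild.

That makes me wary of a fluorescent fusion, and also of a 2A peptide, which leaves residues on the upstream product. An IRES adds no residues, but do I need a reporter on this message at all? I score fusion from nuclei and actin, and I only need to know that transfection worked. A separate plasmid can tell me that. Linked mEGFP would be convenient, yet it would not show how much fusogen was made, and a vigorous p10 response would not prove that a barely active protein tolerates the same arrangement.

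That leaves an untested influence on the candidates I care about most. Its direction and size cannot be reasoned out from what I have here. Only limited experimental data indicate that a downstream IRES-GFP can leave weak fusogens without visible syncytia even in green cells, and the cause is unsettled. A side-by-side transfection of a weak candidate in both formats would show it, but with one construct each I should choose the plain format.

My order will specify the CAG promoter and intron, a shared Kozak context, the full untagged NSP1-1 coding region with its stop codon, and the polyadenylation signal, with IRES-mEGFP deleted. I will check each translation against the native protein and transfect a separate GFP plasmid in neighbouring wells. I am reasonably confident this minimises false rejections.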